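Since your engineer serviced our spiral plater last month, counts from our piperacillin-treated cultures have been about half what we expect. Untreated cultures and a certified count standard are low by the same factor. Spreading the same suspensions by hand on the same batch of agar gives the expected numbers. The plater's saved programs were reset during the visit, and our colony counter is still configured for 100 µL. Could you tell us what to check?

The most likely cause is that the reset left the plater depositing 50 µL, a common default, while your counter still calculates for 100 µL. That would halve every result. Your count standard and hand-spread plates show that the cultures, piperacillin and agar are not responsible.

Please open the program you use and check its volume, deposition mode and plate diameter against the counter's settings. If it shows 50 µL, either restore 100 µL or select the matching 50 µL setting on the counter. The mode matters too, because the counter assumes a particular volume in each part of the spiral.

If the settings already agree, the plater may be underdelivering. Prime it, look for bubbles or leaks at the syringe and tubing, and check that the stylus meets the agar and leaves an unbroken track. Then dispense water into a tared vessel several times, expecting about 100 mg per 100 µL. If it falls short, send us the weights and settings so we can arrange recalibration, and spread by hand meanwhile.

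After any correction, run the certified standard alongside hand-spread plates, check your other saved programs and keep a copy of their settings. If the volume mismatch is confirmed, results since the visit can be recalculated using the 50 µL setting. Survival percentages will be unchanged wherever both counts came from the same program.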